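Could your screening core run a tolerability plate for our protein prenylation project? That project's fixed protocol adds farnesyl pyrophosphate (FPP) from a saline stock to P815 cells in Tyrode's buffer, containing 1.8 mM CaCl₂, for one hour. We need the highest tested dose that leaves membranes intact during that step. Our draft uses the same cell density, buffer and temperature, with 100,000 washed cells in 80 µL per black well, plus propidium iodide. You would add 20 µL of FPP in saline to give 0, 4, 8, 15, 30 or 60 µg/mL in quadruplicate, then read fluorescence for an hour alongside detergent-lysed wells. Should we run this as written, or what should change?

Propidium iodide is a good test of membrane damage when three things hold. The dye must stay out of healthy cells, it must reach nucleic acid in damaged ones, and the compound being tested must not produce a signal of its own. Washed P815 cells in a clear buffer suit the first two conditions, and an hour is short enough for healthy cells to keep excluding the dye. FPP has no structure that absorbs or emits appreciably at these wavelengths, so the third holds too.

A tolerability plate must also resemble the experiment it stands in for. FPP has a greasy tail that can bind protein and a pyrophosphate group that can bind calcium, so its effects could differ considerably between culture medium and a salt solution. Here, however, the buffer, cell density, temperature and exposure time all follow your protocol. Any calcium binding or calcium-dependent injury therefore belongs in the measurement. Adding the saline does lower calcium from 1.8 to about 1.4 mM, but your protocol also delivers FPP in saline, and calcium remains roughly ten times as concentrated as even the top dose. That is unlikely to matter much with doses spaced twofold apart.

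The remaining question is whether you can interpret the signal. Cells will settle during the hour, but they do so in the control wells too. The zero-dose wells show the leakage caused by washing and saline, while the detergent wells show complete damage. Four replicates should reveal a meaningful rise between those limits, and repeated readings will catch injury that begins late in the exposure.

Run the plate as written. Take the highest dose whose fluorescence, like that of all lower doses, stays with the saline controls throughout the hour. I am fairly confident this will reflect membrane integrity during your prenylation step.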